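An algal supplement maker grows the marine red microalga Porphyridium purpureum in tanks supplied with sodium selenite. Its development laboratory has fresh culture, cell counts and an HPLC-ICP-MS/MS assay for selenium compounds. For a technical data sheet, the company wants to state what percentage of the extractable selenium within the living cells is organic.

The customary saline rinse can leave selenite on cell surfaces, understating the internal organic percentage.

**1. What should replace it?**

Pellet the cells, avoiding filters, then resuspend and spin three times in cold isotonic saline with 25 mM phosphate.

**2. Why does this help?**

Repetition clears trapped medium, and phosphate probably displaces bound selenite, with little loss of organic selenium.

**3. What would justify trusting the percentage?**

Evidence across species is sparse, so examine extracts after successive washes, with and without phosphate. Selenite per cell should stop falling while organic peaks persist. Clean rinses alone are insufficient.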